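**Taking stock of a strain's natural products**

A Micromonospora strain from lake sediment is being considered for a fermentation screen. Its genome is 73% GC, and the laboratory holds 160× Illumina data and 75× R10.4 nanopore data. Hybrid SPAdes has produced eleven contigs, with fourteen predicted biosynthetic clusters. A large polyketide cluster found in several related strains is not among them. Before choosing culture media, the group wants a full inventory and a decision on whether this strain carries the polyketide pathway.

An inventory can include only the DNA that reached the assembly. Hybrid SPAdes starts from a short-read graph, and regions that Illumina sequencing represents poorly may never enter the final contigs, however many long reads cover them. At very high GC, the omissions can amount to a tenth or so of a genome. Neither high mean depth nor a low contig count rules this out.

The essential remedy is to give the long reads an assembly of their own, for example in Canu. Assemble several subsamples too, and plot size and contiguity against depth. A plateau may appear near 30× for moderate genomes, while GC-rich ones can need over twice that.

Next, consider base accuracy. Older nanopore reads require short-read polishing, with a tool such as Pilon, because indels disrupt gene prediction. With R10.4 reads at about 40× or more, as here, it adds little.

Align the two assemblies, setting aside contaminants and duplicated contig ends, and calculate:

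Size excess = (long-read length − hybrid length) / hybrid length

Examine the additional regions. Ordinary long-read depth combined with scant short-read depth points to library bias.

Annotate both versions, because each may yield a call the other lacks. Match clusters by their DNA, since a frameshift can conceal protein homology, and mark any that are split or reach a contig end so that they are not counted twice.

Finally, map raw long reads to a relative carrying the polyketide cluster. End-to-end coverage indicates presence. A lack of cluster-specific reads, ideally with reads running directly between the flanks, supports absence. Reserve "absent" for agreement between this test and the long-read assembly. Otherwise, report "not detected in this assembly" with the method used.

How often hybrids fail is uncertain. Experience varies among laboratories, and nearly complete hybrids occur at 30–68% GC, so make the comparison for each strain.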